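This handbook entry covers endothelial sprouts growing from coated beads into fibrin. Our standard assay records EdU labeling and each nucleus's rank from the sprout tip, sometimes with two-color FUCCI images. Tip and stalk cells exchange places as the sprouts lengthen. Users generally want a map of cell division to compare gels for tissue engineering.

An EdU map alone could undercount tip divisions, because cells may replicate behind and move forward in G2.

1. Stain G2 separately (cytoplasmic cyclin B1 without phospho-histone H3), because FUCCI combines it with S.
2. Plot G2 counts over EdU counts by rank, because drift raises this ratio tipward.
3. Fix directly after EdU pulses spanning 15–120 minutes, because drift places older, unlabeled G2 cells ahead of younger, labeled ones.
4. Measure live divisions per cell-hour at each position, because evidence from cancer strands is mixed and sprouts may differ.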